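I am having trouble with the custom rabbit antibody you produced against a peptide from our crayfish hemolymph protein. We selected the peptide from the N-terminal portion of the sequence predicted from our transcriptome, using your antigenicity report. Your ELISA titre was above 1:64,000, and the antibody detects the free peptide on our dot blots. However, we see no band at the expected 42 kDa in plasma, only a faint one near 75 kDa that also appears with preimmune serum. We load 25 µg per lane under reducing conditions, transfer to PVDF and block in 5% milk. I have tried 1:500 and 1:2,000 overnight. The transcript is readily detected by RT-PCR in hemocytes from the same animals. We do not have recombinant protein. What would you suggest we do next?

My best bet is that the peptide is absent from the mature protein, because N-terminal signal peptides and propeptides are cleaved off. Check its position with SignalP and against homologues. The predicted start may also be too early, so your peptide may never be translated. If homologues start later or an apparent membrane helix lies near the N-terminus, rerun SignalP from the methionine just before that hydrophobic stretch. If the peptide is removed or untranslated, you need a new antibody, ideally against two peptides from the mature region. The titre only demonstrates peptide recognition, and the 75 kDa band is background.

If the peptide is retained, the protein may be stored in hemocytes or scarce in plasma, where hemocyanin dominates. Blot 25 µg of hemocyte lysate, prepared with protease inhibitors, beside plasma depleted of hemocyanin by ultracentrifugation. Use 1:500, with preimmune and peptide competition controls.

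If both are blank, confirm the coding sequence and express a tagged fragment containing the peptide in E. coli. Crude lysate will show whether the antibody works on Westerns.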